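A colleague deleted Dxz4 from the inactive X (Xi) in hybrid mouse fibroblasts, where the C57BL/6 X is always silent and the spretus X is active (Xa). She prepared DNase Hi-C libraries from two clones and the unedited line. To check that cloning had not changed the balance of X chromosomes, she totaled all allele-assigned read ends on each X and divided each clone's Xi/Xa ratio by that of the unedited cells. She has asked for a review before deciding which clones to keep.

Hi-C reads arise when nearby DNA ends are ligated, so their numbers reflect contact recovery as well as DNA abundance. Pairs within one chromosome (cis) tend to overcount the Xi, plausibly because of its folding. The overcount can grow after a structural edit, which means that dividing by unedited cells may leave a false excess of around a tenth. She could discard a sound clone as a mixed population.

She should recalculate each library using only pairs between chromosomes (trans).

1. Remove duplicates and require mapping quality of 30 or more at both ends. Keep trans pairs, except those linking the two X homologs.
2. Tally ends by chromosome and strain, using only the variants in each end. A mate on another chromosome cannot identify the allele.
3. Examine the C57BL/6-to-spretus ratio of every autosome and set aside clear outliers. Even the unedited line may be aneuploid.
4. Compute Xi/Xa = (C57BL/6 X ends / spretus X ends) / (summed C57BL/6 ends / summed spretus ends on retained autosomes). This corrects general mapping bias without a reference library.
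5. Compare the result with the spread of individual autosomes scaled the same way. Balance gives about 1, an extra Xi 2, an extra Xa 0.5 and Xi loss 0. Mixtures fall in between.
6. Repeat with all pairs, cis pairs, and cis pairs spanning at least 20 kb. An excess that vanishes in trans points to a contact artifact.
7. Confirm with allele ratios from genomic DNA or ChIP input if possible. Use karyotyping or X-paint FISH to separate 1:1 from 2:2, and Xist RNA FISH to verify inactivation.

Those confirmations matter because the evidence is narrow and the mechanism unproven. Other protocols or assignment rules may change the bias, trans counts may respond to compaction or nuclear position, and their sensitivity to low-level mosaicism is unknown.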